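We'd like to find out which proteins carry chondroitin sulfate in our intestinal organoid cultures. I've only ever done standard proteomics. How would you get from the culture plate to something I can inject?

I'd enrich the proteoglycans, trypsinise them and trim the chains with chondroitinase ABC. This leaves a sugar stub that identifies both protein and attachment site by LC-MS/MS.

Matrigel contributes its own proteoglycans, so release the organoids with cold recovery solution, wash well and process a matrix-only blank. Collect serum-free conditioned medium too, for secreted proteins. Extract about 1 mg of protein in 8 M urea, reduce, alkylate and dilute below 1 M urea. Treat both extract and medium with Benzonase plus 2 mM MgCl2 for two hours at 37 °C, since nucleic acids copurify on anion exchange and can inhibit chondroitinase. Then trypsinise overnight.

Load onto a strong anion exchange spin column, wash with buffered 0.2 M NaCl and elute with 0.4, 0.8 and 1.6 M. Using 3 kDa filters, exchange into 50 mM Tris, 60 mM sodium acetate, pH 8. Digest with 10 to 20 mU chondroitinase for three hours at 37 °C, clean up on C18 and inject.

Use stepped HCD and search for the linkage hexasaccharide on serine (+993.281 Da), allowing for sulfate and phosphate. Include the octasaccharide (+1372.392 Da) and longer stubs (379.111 Da per extra disaccharide) to catch incompletely trimmed chains. If these dominate, repeat the nuclease treatment, filter and redigest. The m/z 362.11 oxonium ion flags likely spectra. Practise on purchased decorin first, so you know the workflow works before spending organoids.

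If material is scarce, enrich intact proteoglycans and run standard proteomics on them. That is more sensitive, but only gives candidates, since binding partners and heparan sulfate proteoglycans copurify.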